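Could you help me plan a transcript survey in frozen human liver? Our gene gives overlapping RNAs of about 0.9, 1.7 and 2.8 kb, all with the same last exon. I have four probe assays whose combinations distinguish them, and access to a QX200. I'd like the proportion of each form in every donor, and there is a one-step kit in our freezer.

Make cDNA before partitioning, with SuperScript IV and one gene-specific primer downstream of all four assays. Your one-step kit can drop regions from four-region patterns, while hexamers split them among cDNAs. Both make long RNA read as short. The single-primer route works for one transcript family in liver, though how often it copies to the end is unknown.

Use 500 ng of DNase-treated RNA per donor, accepting only integrity numbers above 9. Load the cDNA in ddPCR Multiplex Supermix at under 20% occupied droplets, pairing 250 nM and 500 nM probes on each dye.

Before spending tissue, try a nearly intact synthetic version of the 2.8 kb form, because performance isn't consistent across labs. Use replicates at well below that occupancy and a control without the reverse transcriptase. Compare the Poisson-corrected full-length fraction with electrophoresis, and look for apparent 1.7 kb molecules, which incomplete copies could produce. If recovery is poor, reexamine the standard, then adjust priming or workflow and rerun. Start the donors when the two measurements match.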